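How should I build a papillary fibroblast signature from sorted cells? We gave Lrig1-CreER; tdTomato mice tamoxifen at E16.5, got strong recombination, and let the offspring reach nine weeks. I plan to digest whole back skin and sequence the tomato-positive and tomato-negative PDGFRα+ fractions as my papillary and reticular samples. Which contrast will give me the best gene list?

Your positive fraction comprises descendants of whichever fibroblasts recombined in the embryo, wherever they now sit. Sparse induction marks mostly arrector pili and dermal papilla. Strong recombination like yours also labels many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat layer. A contrast based on tomato alone would therefore put sheath and reticular genes into your papillary signature. Section some skin from each donor and count the labelled share of PDGFRα+ cells per compartment. Then define your samples by microdissection or validated adult markers, excluding follicle-associated cells, and contrast those.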